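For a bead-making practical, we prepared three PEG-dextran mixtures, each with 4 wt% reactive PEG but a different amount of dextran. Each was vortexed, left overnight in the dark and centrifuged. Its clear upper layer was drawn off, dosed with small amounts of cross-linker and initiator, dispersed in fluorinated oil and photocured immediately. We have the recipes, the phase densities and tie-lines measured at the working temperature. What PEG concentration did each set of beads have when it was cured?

Tie-line endpoints can mislead when PEG and dextran phases are vortexed together and gelled straight away, apparently because mixing partly homogenizes them. Here the phases equilibrated overnight, and the upper one was isolated before droplets were made. No dextran-rich phase remained to mix back in, so the ordinary tie-line reading applies.

1. Locate each recipe on the phase diagram and find the tie-line through it, interpolating between measured lines if necessary. Call its overall PEG concentration P.

2. Read the PEG concentrations at the two ends, Pt for the upper phase and Pb for the lower. At equilibrium, every mixture on that line separates into these same two compositions.

3. Conserve PEG. If the layers have masses mt and mb, then P(mt + mb) = Pt × mt + Pb × mb.

4. Rearrange to obtain mt/(mt + mb) = (P − Pb)/(Pt − Pb). Moving P along a tie-line thus changes how much upper phase you can collect, while its concentration stays at Pt.

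5. Check the reading against the layer volumes. With upper and lower densities ρt and ρb, the lower-to-upper volume ratio should be [(Pt − P)/(P − Pb)] × (ρt/ρb). A large mismatch in a settled tube calls for checking the weighing, temperature and polymer lots.

6. Correct for the additions. If a mass m of upper phase received a mass s of PEG-free reagent stocks, its PEG concentration became Pt × m/(m + s).

7. Assign that concentration to the droplets. PEG and water are practically insoluble in the oil, so dispersing the solution leaves its composition essentially unchanged, provided evaporation is prevented.

Report Pt × m/(m + s) for each set. With equal dosing, the mixture with the highest endpoint gave the most concentrated beads, although all began at 4% PEG. Beads later washed into water may swell, so their final concentration needs its own measurement.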